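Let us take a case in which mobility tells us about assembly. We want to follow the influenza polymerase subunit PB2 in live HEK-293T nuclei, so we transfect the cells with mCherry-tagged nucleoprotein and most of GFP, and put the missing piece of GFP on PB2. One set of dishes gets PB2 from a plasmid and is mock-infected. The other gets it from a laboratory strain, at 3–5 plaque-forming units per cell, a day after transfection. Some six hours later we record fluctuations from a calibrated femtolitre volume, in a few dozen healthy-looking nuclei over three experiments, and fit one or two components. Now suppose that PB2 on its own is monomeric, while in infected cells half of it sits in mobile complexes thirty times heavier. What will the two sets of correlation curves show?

Let's follow the fluorescence from its source. The large GFP fragment stays dark until it meets the tag on PB2, so spare fragment adds no fast component. Complemented PB2 enters the nucleus and either stays free or joins a complex. Since our complexes are mobile, both forms cross the observation volume. For similar shapes, diffusion time scales with the cube root of mass, so thirty times heavier means about 3.1 times slower.

Next we turn those crossings into a curve, where each species is weighted by its number and the square of its brightness. Several PB2 molecules in one complex would exaggerate the slow share, while energy transfer to nearby NP-mCherry would reduce it. For a ribonucleoprotein carrying one polymerase, we expect about one GFP per particle. Even 10% dimming would only move the slow amplitude from 50% to roughly 45%, leaving it readily visible.

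Could infection instead change nuclear viscosity enough to mislead us? Our mixture should shift the curve's midpoint by roughly 1.8-fold, so viscosity would have to nearly double to imitate that shift, or nearly halve to hide it. Such a change is unlikely in healthy-looking nuclei at six hours. A uniform viscosity change would also slide the whole curve along the time axis, whereas a mixture broadens it. The fast component gives us an internal check against the mock-infected value.

We therefore expect the plasmid-only curves to fit a single, fast diffusing component, once the usual GFP blinking is allowed for. The infected curves should decay later and more broadly, fitting a fast component near the monomer value and a second with about three times the diffusion time, each contributing roughly half the amplitude. We will see a stretched decay without two distinct steps, but good curves from a few dozen nuclei should resolve it, especially with the fast time fixed from the control. The slower mobility will reflect assembly.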